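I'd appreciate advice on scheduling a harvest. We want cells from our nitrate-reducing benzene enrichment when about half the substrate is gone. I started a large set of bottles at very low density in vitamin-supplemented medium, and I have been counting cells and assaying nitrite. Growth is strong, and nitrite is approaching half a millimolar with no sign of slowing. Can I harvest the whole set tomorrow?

Hold off until you have measured benzene, because tomorrow you would probably collect cells that have barely touched it. Following heavy dilution, other members of an enrichment can produce that much nitrite on their own, apparently from vitamins or other additives. Benzene use tends to coincide with slower nitrite accumulation, so your steady rise argues for waiting.

1. Run gas chromatography on each bottle, using uninoculated medium to account for losses. Harvest individually at 50% measured removal, as some bottles may finish before their neighbors start.
2. Between runs, assay both nitrate and nitrite. When nitrite gains stop matching nitrate losses, check benzene more often. No fixed nitrite concentration marks this change in every culture.
3. Prepare parallel cultures lacking benzene or vitamins. Comparable nitrite without benzene implicates other donors, while omitting vitamins tests their still unproven role.
4. At harvest, estimate degrader abundance as total cells multiplied by the degraders' copy-number-corrected 16S fraction. A crowded bottle can contain very few of the organisms you want.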